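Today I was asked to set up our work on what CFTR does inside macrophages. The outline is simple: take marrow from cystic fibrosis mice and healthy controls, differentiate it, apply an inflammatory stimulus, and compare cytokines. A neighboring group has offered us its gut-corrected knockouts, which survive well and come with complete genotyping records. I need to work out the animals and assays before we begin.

What would I conclude if the groups came out the same? I could call CFTR dispensable only if one group really lacked it. The offered mice, Cftr(tm1Unc) Tg(FABP-hCFTR), fail that condition because their supposedly gut-restricted human CFTR is also expressed in macrophages. The evidence that it restores function is thin, but I could never interpret a negative result. Putting the transgene in the controls too would still leave me comparing two groups with CFTR.

So my biggest decision is the donor. I will decline the offer and find a null, F508del or G551D line with wild-type littermates, making sure that nobody has bred gut correction into it. If bowel obstruction makes that unworkable, I will delete floxed Cftr with LysM-Cre, match the controls for Cre, and measure how complete the deletion is.

Next I need evidence from the mature macrophages, since genotyping says nothing about expression. After DNase treatment, their RNA goes into two assays. One sees only the disrupted stretch of mouse Cftr, and the other must see human CFTR. Beside them I will run wild-type macrophages, a human epithelial line that expresses CFTR, and controls with the reverse transcriptase left out.

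Homology may force me to use primers that recognize both species. If those amplify while the mouse-only pair stays silent, I will suspect the transgene and sequence the amplicon in case it is residual mouse transcript. To estimate the amount, I subtract the reference gene Ct from the CFTR Ct, then subtract the wild-type difference from the mutant difference. That gives ΔΔCt, and abundance is 2^(−ΔΔCt), provided the two species amplify about equally well.

Last comes protein, using an antibody against both species and ideally a transgene-free null sample for comparison. If I choose a point mutant, RNA and protein may remain, so I will confirm the defect functionally instead. Then I can start on cytokines.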